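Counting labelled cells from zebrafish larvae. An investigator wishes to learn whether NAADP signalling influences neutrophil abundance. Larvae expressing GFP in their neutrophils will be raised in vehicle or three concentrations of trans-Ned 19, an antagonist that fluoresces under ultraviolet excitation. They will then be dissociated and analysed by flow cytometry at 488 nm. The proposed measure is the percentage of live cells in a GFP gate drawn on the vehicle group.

A fixed gate gives comparable percentages only while the negative population stays in place. Any unlabelled cell that treatment carries over the boundary is counted as a neutrophil, and when true positives are rare, a small spill makes a large error. Trans-Ned 19 adds GFP-channel signal to mouse CD4+ T cells with no UV laser in use, so it could conceivably do so in fish cells.

Raise nontransgenic siblings in vehicle or the highest concentration. Dissociate and acquire them just like the transgenic larvae, and apply the vehicle gate to both groups. Look for a displaced peak or extra events inside the gate. These animals have no GFP, so added signal is background, whether the drug or the cells emit it.

If either sign appears, one practical option is to expose nontransgenic siblings to every concentration for the full treatment period, set a boundary on each group, and use it only for transgenic larvae given that dose. If neither appears, count neutrophils in all groups with the vehicle gate.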